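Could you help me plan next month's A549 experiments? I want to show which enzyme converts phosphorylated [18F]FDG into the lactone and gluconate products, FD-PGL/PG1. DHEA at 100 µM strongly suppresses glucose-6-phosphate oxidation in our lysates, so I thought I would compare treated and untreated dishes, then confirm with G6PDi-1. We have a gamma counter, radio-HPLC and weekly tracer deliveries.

Build your plan around knockdowns. Both of your drugs can increase FD-PGL/PG1 and tracer uptake in cells where removing glucose-6-phosphate dehydrogenase (G6PD) takes away most of that peak. They could agree perfectly and still lead you to dismiss the right enzyme. Your lysate result applies only to the natural substrate.

1. Repeat the lysate assay with glucose-6-phosphate and FDG-6-phosphate in separate wells, each with vehicle or inhibitor. Start at 30 mM substrate and 0.6 mM NADP+, and read at 340 nm. Weak FDG-6-phosphate oxidation may appear only with DHEA, and a flat baseline does not exclude G6PD in living cells.
2. Treat dishes with vehicle, DHEA or G6PDi-1, an hour before tracer or along with it.
3. In other dishes, knock down G6PD and hexose-6-phosphate dehydrogenase (H6PD) separately, beside a non-targeting control. Blot for both to choose the labelling time, probably about 72 hours. Protect this step if tracer runs short.
4. Label for one hour in 1 g/L glucose, and measure uptake per cell.
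5. Extract with cold 3:1 methanol and buffered saline. Run strong anion-exchange radio-HPLC with a phosphate gradient, using enzymatically made standards. Pool lactone and acid, because the lactone hydrolyses by itself.
6. Keep peaks at least five times background. Divide each area by their sum, then multiply by uptake per cell to estimate amounts.

Name an enzyme only when its knockdown shrinks the peak. I would tentatively expect a large fall for G6PD and little change for H6PD. If the drugs enlarge the peak, look at FDG-1-phosphate, since an accompanying rise points to wider metabolic changes. The enlargement does not show that inhibition failed or that native glucose flux increased.

These expectations rest on sparse culture data, and other groups' findings are mixed. Check them in independent A549 experiments before you write up.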